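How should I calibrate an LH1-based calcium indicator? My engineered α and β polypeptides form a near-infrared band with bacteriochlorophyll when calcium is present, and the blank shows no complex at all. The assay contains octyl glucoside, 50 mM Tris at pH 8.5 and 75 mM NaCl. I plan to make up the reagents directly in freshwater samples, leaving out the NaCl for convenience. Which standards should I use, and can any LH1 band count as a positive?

Check your blank without the NaCl before choosing standards. A barely stable engineered LH1 can assemble without calcium at an ionic strength near 0.02 M yet show nothing around 0.06 M. Leaving out the salt could therefore give you false positives.

1. Work out I = ½Σcz² from the molar concentration and charge of every ion, including any chelator and the ions in your water samples. Your Tris contributes about 0.015 M, and NaCl brings that to 0.09 M.

2. Make the test buffer from 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL of pure water. Add no salt, and avoid back-titrating, which introduces ions. This is the change that matters most.

3. Combine matched α and β partners with pigment. Lower the octyl glucoside from 0.9% through 0.75% to about 0.64%, scanning to find the best B820 subunit signal.

4. Divide the mixture, give one half 5 mM CaCl₂, and cool both to 4 °C.

5. Prepare another calcium-free sample with 15 mM NaCl, which matches the ionic strength added by the CaCl₂. Then repeat the comparison at rising salt concentrations. The thresholds above have little evidence behind them, so you need your own.

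6. Measure B820 and LH1 against free pigment. Track peak wavelength separately, since yield can rise without a shift.

If the low-salt blank assembles, a band alone cannot mean calcium is present. Record the fold enhancement and ionic strength, and calibrate the increase above the blank, using standards that span your expected calcium range and match your samples in ionic strength. If the blank stays empty, you can say only that assembly was undetectable under those conditions.

Do not try to validate the blank in 50 mM phosphate at pH 7.5, which has an ionic strength of about 0.12 M and precipitates calcium. A good wild-type signal will not validate it either, because wild type tolerates salt that your indicator may not.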